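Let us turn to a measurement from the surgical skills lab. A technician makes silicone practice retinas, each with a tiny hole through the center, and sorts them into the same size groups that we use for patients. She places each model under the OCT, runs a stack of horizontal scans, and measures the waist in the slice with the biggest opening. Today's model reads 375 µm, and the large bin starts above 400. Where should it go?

Quite possibly it belongs with the large ones. Picture an oval lying diagonally. Every horizontal cut is shorter than its long axis, yet hole size means the waist along that axis. She should center about 24 radial cuts on the hole, choose the widest, and measure the narrowest gap through its depth.

In patients, the long axis usually lies off-horizontal, and standard rasters read roughly a tenth or more too low, enough to cross this boundary. That figure is tentative even for eyes, so for silicone she should scan some models both ways and average the differences.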